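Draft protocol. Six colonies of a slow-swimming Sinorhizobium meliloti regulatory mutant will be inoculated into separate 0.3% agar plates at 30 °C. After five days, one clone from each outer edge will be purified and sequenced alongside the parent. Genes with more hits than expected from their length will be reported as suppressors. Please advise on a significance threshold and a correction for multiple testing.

Comments. The statistics will inherit an ambiguity from the plates, where success depends on general ability as well as on relief of the defect. A test against chance can detect selection, but cannot say what was selected for. Indeed, a general adaptation confined to one gene will score better than suppressors distributed along a pathway.

Here a gene that merely hastens spreading could pass any threshold, while each real suppressor fails as a single hit. A stricter cutoff would not help. Soft agar probably selects such adaptations in wild-type Listeria within days, which is reason to check in Sinorhizobium.

Even six hits in six clones may reflect the assay, so the comparison you need is with selected wild type.

1. Carry at least two independent wild-type colonies through identical plates, picking and purification, however ordinary their edges look.
2. Sequence these and their parent, and subtract each parent's variants from its descendants, including large deletions.
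3. Label genes hit in both backgrounds as probable assay adaptations, whatever their significance.
4. If a recurrent gene remains doubtful, sequence it in more wild-type edge isolates. Two controls miss a gene mutated in half of lineages a quarter of the time.
5. Pool mutant-specific changes by operon and pathway before ranking them, and report them as candidates pending reconstruction.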